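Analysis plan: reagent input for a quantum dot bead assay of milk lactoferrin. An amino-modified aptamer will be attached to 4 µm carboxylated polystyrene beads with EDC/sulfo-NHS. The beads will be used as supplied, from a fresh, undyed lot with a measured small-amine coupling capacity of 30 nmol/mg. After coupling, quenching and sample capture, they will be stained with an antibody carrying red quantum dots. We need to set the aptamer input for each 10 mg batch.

We will use the lot's existing capacity. That figure would be unreliable if oleate-capped dots were loaded before conjugation, because they gather at the bead surface and appear to block carboxyls. Capacity would then need remeasuring on the loaded beads. Here the dots arrive only at staining, so the surface being coupled is the one already characterized. Each batch therefore has a ceiling of 30 nmol/mg × 10 mg = 300 nmol. Since aptamers are bulkier than small amines, we will test a dilution series below that amount and choose the lowest input giving full signal.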